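A marine chemist would naturally expect two pooled extracts to reveal more surfactant than either alone. In dye assays, however, the negatively charged surfactants in one conceal the positively charged ones in the other, probably by binding them. More generally, a reading depends on what arrives alongside the analyte.

**Worked case.**

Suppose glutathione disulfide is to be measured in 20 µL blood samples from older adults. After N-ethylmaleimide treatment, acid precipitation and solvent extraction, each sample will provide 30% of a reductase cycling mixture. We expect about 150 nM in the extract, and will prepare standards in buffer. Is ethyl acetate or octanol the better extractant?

The mixture receives a large volume of liquid that the standards do not resemble, and any interfering substance in it will depress only the samples. Solvent takes the place of the masking surfactant, although it probably acts on the enzyme instead of the analyte. These adults would appear less oxidatively stressed than they are.

Ethyl acetate leaves only about an eighth of the rate, so 150 nM could read near 20 nM. Chloroform loses over half, and dichloromethane about half. Matched standards correct the bias but cannot recover signal. Use octanol, which retains about 95%, in three extractions of five volumes each. Discard the upper phases, omit evaporation, and calibrate with standards carried through the whole procedure.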